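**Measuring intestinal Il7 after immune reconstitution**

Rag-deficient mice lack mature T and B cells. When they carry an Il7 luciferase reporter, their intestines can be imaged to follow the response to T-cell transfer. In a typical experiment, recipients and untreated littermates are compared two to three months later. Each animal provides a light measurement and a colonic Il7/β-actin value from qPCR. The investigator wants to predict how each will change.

Most people expect both readouts to move together, but light can fall while Il7/β-actin rises. T cells consume the surplus IL-7 that drives epithelial overgrowth, leaving fewer cells to glow. That loss largely cancels in qPCR because β-actin is lost too. Meanwhile, consumption apparently relieves IL-7 receptor-dependent repression of Il7, modestly raising expression per cell.

Predict cell number and expression separately. Results differ between laboratories, so check your own: divide the fold change in excised-colon light by the fold change in producer number, and see whether its direction matches qPCR.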